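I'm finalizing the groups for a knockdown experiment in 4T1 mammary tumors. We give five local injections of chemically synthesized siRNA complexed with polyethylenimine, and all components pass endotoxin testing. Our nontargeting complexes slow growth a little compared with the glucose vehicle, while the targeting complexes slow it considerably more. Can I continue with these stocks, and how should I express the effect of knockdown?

Use the nontargeting complexes as your main comparator, matching RNA dose, chemical modifications, and polymer ratio. Polyethylenimine and RNA can themselves account for modest background activity.

An active control would warrant Triton X-114 cleanup if its cargo were plasmid grown in bacteria, where stimulatory material can co-purify without registering as endotoxin. Your siRNA is synthetic and has no such source, so continue with your stocks.

Report the difference in growth rate between targeting and nontargeting groups, show the vehicle curve alongside, and confirm knockdown in the tumors.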